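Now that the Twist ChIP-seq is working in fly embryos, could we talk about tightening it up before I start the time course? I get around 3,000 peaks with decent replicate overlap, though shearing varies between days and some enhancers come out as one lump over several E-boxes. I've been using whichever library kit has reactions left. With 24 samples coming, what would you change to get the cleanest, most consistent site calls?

I'd fix the shearing first and commit to one ligation-based library kit, since variation in either could masquerade as a change over time.

1. Standardise fixation. Keep embryo mass, staging and shaking constant, with the same timed fix, typically 1.8% formaldehyde with heptane for 15 minutes. Snap-freeze the embryos and finish collecting before you process them.

2. Shear isolated nuclei to about 100 to 300 bp. Hold concentration, volume, tube type, water level and temperature constant. Test your youngest and oldest stages, since nuclei per embryo rise steeply. Check a decrosslinked aliquot of every sample before the IP, and give long ones a few more cycles.

3. Use one antibody lot and equal chromatin amounts, measured as DNA. Keep a matched input for each time point at least.

4. Buy one lot of a low-input ligation kit, such as NEBNext Ultra II, with enough for inputs and repeats. Ligation keeps forward read starts left of a site and reverse starts right of it, whereas on-bead Tn5 tagmentation can mix them and favour longer inserts, broadening peaks. How much that matters for Twist is uncertain, so if any of your libraries were tagmented, check whether the lumps are worse in those. Use unique dual indexes, identical bead ratios and the fewest PCR cycles that work, usually 10 to 13.

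5. Batch by replicate, with every time point represented in each batch. Include an aliquot of one large reference chromatin preparation each time to expose drift.

6. Sequence everything as one pool, paired-end, at about 20 million pairs per sample. Run MACS2 with -f BAMPE and --call-summits, remove blacklisted regions, and count all samples against one set of reproducible peaks. If overall Twist binding may change substantially, add a fixed proportion of spike-in chromatin from another Drosophila species before the IP, provided your antibody recognises its Twist.

Shorter fragments will split some of the lumps, especially if you analyse only inserts under 150 bp, but E-boxes a few tens of bases apart will still merge. If you need those individually, use ChIP-nexus, which works well for Twist in fly embryos. Decide before starting so that you don't switch methods midway. For enhancer-level dynamics, I'd stay with ChIP-seq and run two samples through the final protocol before committing all 24.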